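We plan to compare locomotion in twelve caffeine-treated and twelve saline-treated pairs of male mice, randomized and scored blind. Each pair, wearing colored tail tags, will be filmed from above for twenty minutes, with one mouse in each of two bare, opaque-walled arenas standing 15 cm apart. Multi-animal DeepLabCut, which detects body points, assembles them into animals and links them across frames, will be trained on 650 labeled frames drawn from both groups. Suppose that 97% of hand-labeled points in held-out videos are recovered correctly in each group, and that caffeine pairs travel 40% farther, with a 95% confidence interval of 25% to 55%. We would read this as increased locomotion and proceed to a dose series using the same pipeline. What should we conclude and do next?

A 40% increase is a plausible response to caffeine, which I know as a locomotor stimulant at moderate doses, but I want to see whether tracking could have manufactured it. Distance is summed across frames, so a track jumping between mice would add travel that never happened. Recovering 97% of points doesn't itself prove that they were linked correctly over time.

Would such jumps be common here? Linking becomes ambiguous when animals touch, cross or hide one another. These mice occupy separate arenas with a 15 cm gap, far more than either moves between ordinary video frames. The same separation makes assembling one animal from both bodies unlikely. Bare floors offer nowhere to disappear, and opaque walls prevent views of the neighbor through them. Identity therefore hardly depends on seeing the tail tags. Both mice also share a treatment, so an isolated swap couldn't mix the groups. I would need repeated jumps concentrated in the caffeine videos, and I see little here to produce them.

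Could faster mice blur and lose points? Recovery is equally high in held-out videos from both groups, which argues against that, and bridging short gaps would tend to shorten their paths. Coordinate jitter adds distance, but a similar contribution in both groups would generally dilute a percentage increase. Neither is a persuasive source of an effect this large.

Neighbors might influence each other through sound or smell, but the comparison is already between pairs, with twelve in each group. Randomization and blind scoring address allocation and observer bias, and even the interval's lower end is a substantial increase. Higher doses may reduce movement, but that is something a dose series is meant to discover, and it doesn't undermine this result.

I am confident enough to take the finding as it stands. At this dose and over these twenty minutes, caffeine increased distance traveled in male mice by about 40%, with 25% to 55% compatible with the data. I would proceed to the dose series using the same pipeline.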